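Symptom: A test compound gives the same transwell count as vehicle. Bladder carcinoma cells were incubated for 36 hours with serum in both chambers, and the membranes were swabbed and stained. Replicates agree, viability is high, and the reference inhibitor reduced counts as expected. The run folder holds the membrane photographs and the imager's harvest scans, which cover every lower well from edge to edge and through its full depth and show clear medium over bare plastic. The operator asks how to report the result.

Counting only the underside is routine, but it overlooks cells that pass through and then let go. In long incubations with serum on both sides, especially when a compound weakens anchoring, those cells can hide a real difference and must be added from the lower well. Here, however, the harvest scans show neither settled nor floating cells in any group, so there is nothing to add. Compare the underside counts as usual, give the difference with its confidence interval, and report no detectable effect on crossing at this dose and time.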